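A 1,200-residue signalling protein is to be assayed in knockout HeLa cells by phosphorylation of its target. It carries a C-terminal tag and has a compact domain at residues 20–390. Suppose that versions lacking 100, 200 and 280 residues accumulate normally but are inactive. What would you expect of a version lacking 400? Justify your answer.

Model answer: The prediction would extrapolate from incomplete removals to a complete one. Yet pieces that remain can suppress what the rest could do unaided. In the adhesion protein talin, deleting a binding domain can even increase partner binding, possibly by exposing other sites.

Here all three inactive versions retain a broken domain, which may disable them without lowering abundance. Extrapolating risks writing off a working remainder.

The outcome is therefore open, because function can reappear once the whole region is gone. Make the 400-residue deletion and two with nearby endpoints, and compare them with wild type and empty vector in an assay sensitive to weak activity. Reproducible activity would show that the domain is dispensable in these cells.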